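An NADH assay is meant to measure the activity of respiratory complex I. In preparations from the yeast Yarrowia, a passenger enzyme called NDH2 can oxidise NADH as well. Its work is attributed to complex I, and even an inactive variant appears to function.

A pelleting assay is meant to measure assembly of non-infectious virus-like particles. It detects sedimented structural protein, however, and mutants that fail to assemble can still score well, probably by shedding protein on bits of membrane.

Neither signal is exclusive to the thing being reported.

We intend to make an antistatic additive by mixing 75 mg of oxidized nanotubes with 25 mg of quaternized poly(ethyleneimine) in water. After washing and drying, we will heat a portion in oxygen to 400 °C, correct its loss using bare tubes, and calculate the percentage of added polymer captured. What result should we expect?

**Spot the feature.** An undivided total is being converted into one ingredient. Other contributors can only raise it, and controls that lack them give false reassurance.

| Part | Enzyme | Particles | Additive |
|---|---|---|---|
| Total | NADH consumed | Protein pelleted | Mass lost |
| Target | Complex I | Assembled shells | Polymer |
| Extra | NDH2 | Probably membrane-bound protein | Probably tube carbon |

**Predict.** Expect an overestimate. Coated tubes appear to burn with the polymer at temperatures where bare ones are stable, and apparent content can be two- to threefold high. Complete capture would give only 25% polymer by mass, so calculated capture may exceed 100%. A plausible figure could still conceal poor binding.

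**Measure specifically.** Use CHN analysis to find nitrogen mass percentages in the washed, dried additive, the original tubes and the neat quaternized polymer. The polymer fraction is f = (N_coated − N_tubes)/(N_polymer − N_tubes). The 75 mg of tubes then carry 75f/(1 − f) mg of polymer, which you divide by 25 mg to obtain the fraction captured. As an independent check, assay polymer in the supernatant and washes, which should account for the rest.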